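Biotin-triggered reporters are designed to time protein export from within cells. Long starvation can delay one while other assays show normal transport, possibly by slowing its release. Extra reporters using that trigger would share any such fault.

Similarly, antibody surveys of DNA binding can repeatedly miss sites near transcription starts, perhaps because other proteins obstruct capture. In each case, repetition preserves the weak step and inflates confidence.

**Worked case**

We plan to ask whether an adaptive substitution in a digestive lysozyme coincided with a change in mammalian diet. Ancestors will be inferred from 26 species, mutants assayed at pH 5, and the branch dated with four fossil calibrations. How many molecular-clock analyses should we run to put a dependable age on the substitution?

All these analyses take one assignment as given, so they will reproduce any error in it. Additional clocks correspond to additional reporters or surveys, and the vulnerable step is placing the substitution on a branch.

Sparse sampling can fuse later convergent gains into one early change. The clocks could then agree on an age that is too old, suggesting a false link with diet. Reproducing acid tolerance by mutation would not help, because a residue can be sufficient without having arisen there.

Postpone the clocks. Sample densely within lineages, including early-branching members and close outgroups, and re-estimate the tree and ancestors. Count origins, check that placement stabilises across increasingly large subsamples, and retest the effect. If several origins emerge, date each separately and reconsider which substitution caused the original shift.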